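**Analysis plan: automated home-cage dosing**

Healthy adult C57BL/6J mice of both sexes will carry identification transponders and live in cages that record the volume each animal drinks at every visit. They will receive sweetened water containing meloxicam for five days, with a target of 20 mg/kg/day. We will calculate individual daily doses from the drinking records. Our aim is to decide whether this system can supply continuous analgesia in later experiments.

The conventional analysis would declare success when daily intake reaches the target. However precisely it is measured, that intake leaves plasma meloxicam below the estimated therapeutic range late in the light phase. Five days of it also causes gastric and small intestinal inflammation in both sexes, with roughly a tenth of females reaching humane endpoints despite fluids. We will therefore amend the design to evaluate carprofen, which gives more even exposure, as follows.

1. **Exposure.** After the first day, we will sample a few mice per sex at the close of each dark and light phase. The two times will be reported separately, since averaging could hide a trough.
2. **Weight.** Daily change will be calculated as 100 × (current weight − baseline weight) / baseline weight. Individual values will be plotted by sex so that means do not obscure sick animals.
3. **Revision.** Low evening concentrations or marked weight loss will trigger a change of regimen without waiting for an explanation.
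4. **Gut safety.** Stomach and small intestine will be assessed histologically regardless of weight, which can stay normal despite lesions.
5. **Efficacy.** Superior pain control with carprofen remains to be demonstrated. Its first procedural use will therefore include pain scoring specific to that procedure, with rescue treatment available.

Repeated meloxicam injections will not serve as the fallback. They risk gastric ulceration and death at 10–20 mg/kg, and continuous, safe coverage at smaller doses is unverified.

Why does meloxicam run low in animals that drink their full allowance? The likely explanation is fast elimination combined with uneven drinking. Its half-life after injection is about 2.3 hours, and somewhat more than half the dose is consumed in darkness, so little of the night's intake would remain by evening. Recording each visit changes neither factor.

We will exclude meloxicam water and accept carprofen only if exposure, gut safety and pain relief are all satisfactory.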